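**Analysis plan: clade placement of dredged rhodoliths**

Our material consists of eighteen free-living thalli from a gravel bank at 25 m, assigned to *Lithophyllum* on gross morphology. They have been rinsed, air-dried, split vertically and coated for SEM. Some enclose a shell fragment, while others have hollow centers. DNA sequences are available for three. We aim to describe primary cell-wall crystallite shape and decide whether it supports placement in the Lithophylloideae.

**Tissue choice.** Scores will come from the hypothallus, which shows the clearest plates. Although the perithallus is plentiful and well calcified, its crystallites often appear as tattered rhomboids or granules, so it could put a thallus in the wrong category. Epithallial walls show clear rhomboids only occasionally.

**Preliminary check.** The evidence for this choice is qualitative and sparse, and findings elsewhere are mixed. Begin by photographing all three tissues in the sequenced thalli to see whether it holds for our material.

**Procedure.**

1. Scan each fracture at low power and locate the primary hypothallus against the shell core.
2. In hollow or damaged thalli, search for buried conceptacles. Use the secondary hypothallus of prostrate cells spreading over a roof near the pore canal.
3. Increase magnification where neighboring hypothallial filaments touch. Read the outermost layer, with crystallites parallel to the membrane, and leave out the radial secondary rods and the grains lining the lumen. Skip cross walls, which have little or no primary calcification.
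4. Seek closely packed, thin rhomboids roughly 0.3–0.4 µm wide, sometimes several layers deep. Judge their flat faces, since plates on edge can pass for rods running around the cell.
5. Repeat in several cells and log the tissue beside each score. Compare thalli only through matching tissues. A rhomboidal hypothallus score stands even if the perithallus is grainy.
6. If neither kind of hypothallus is present, inspect the side walls of epithallial and meristem cells. Report the shape as undetermined if only irregular grains appear.

**Decision rule.** We will treat rhomboidal primary plates accompanied by radial secondary rods as support for the subfamily. The report will note that existing schemes rely on epithallial and meristem walls and that other clades might also have hypothallial rhomboids. Species identification will require further characters or sequencing.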